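A bone researcher would naturally assume that impaired skull repair must show in a scan of total bone. But in mice, most new bone grows on the inner surface, which one common gene-deletion tool barely reaches. That growth, together with old bone, can obscure real losses at the targeted sites.

A blink count can mislead too. Shortly after tear gland removal, rats may blink less during a touch to the eye and more on its release. The release blinks are unexplained, but including them makes a diminished pressure response look enhanced.

Both totals merge components that behave differently. Unchanged components shrink an effect, and opposing ones can even reverse it.

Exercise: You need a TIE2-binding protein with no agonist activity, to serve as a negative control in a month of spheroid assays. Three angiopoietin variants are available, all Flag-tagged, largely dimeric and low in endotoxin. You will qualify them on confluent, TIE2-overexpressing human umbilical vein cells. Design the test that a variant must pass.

Solution: The task is to establish an absence in a population that need not respond uniformly, and totals are poor evidence of absence. Poorly oligomerized angiopoietins can activate TIE2 only at cell-cell junctions. Those receptors correspond to the targeted bone, and the remainder to the untouched bone. No opposing response like the release blinks is known, so expect understatement rather than reversal. A blot, probably through dilution, could pass a weak agonist as your negative control.

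A variant should therefore pass only if junctional phosphorylation also stays at baseline. Treat confluent coverslips for one hour, titrating from a few hundred ng/mL. Include vehicle, angiopoietin-1, and angiopoietin-2, which recruits receptor with little activation. Co-stain total TIE2 and phospho-Tyr992, and outline several hundred junctions per condition without seeing the phospho image. Divide background-subtracted phospho by total, so that accumulation isn't mistaken for activation. Run three independent experiments with working controls, and reject any variant that reproducibly exceeds vehicle.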